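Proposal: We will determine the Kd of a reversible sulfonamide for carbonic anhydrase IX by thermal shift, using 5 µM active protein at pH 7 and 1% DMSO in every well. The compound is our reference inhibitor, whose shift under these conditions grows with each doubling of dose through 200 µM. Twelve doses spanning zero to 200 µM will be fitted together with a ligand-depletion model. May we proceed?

Review: Solvent effects on stability often spoil such titrations, but your constant DMSO takes care of that.

I also considered whether a stable complex can be treated as equilibrated while it is being heated. With extremely tight binders, Tm sometimes jumps at one equivalent and goes no higher, possibly because release is too slow. Fitting that flat stretch makes affinity look too weak. One then has to anchor the model at the stoichiometric point and compare intrinsic constants at a second pH.

That error requires added ligand to stop raising Tm. Your compound keeps raising it out to forty equivalents, as equilibrium theory predicts, so the high doses carry real information about affinity. Proceed as written, and fit all twelve points with the unfolding parameters and binding enthalpy fixed as usual.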